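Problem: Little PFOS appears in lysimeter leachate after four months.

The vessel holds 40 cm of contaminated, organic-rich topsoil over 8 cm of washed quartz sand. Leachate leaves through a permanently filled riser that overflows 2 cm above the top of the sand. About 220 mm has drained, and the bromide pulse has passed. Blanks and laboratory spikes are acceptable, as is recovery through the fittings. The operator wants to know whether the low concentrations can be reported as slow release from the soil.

A sand bed can hide PFOS leaching when it drains, because air-water interfaces then hold the compound back, delaying it by roughly 65 mm of drainage per centimetre of sand. Here the overflow stands above the bed, so the sand stays submerged and has almost no such interfaces. The quartz itself sorbs little.

Interpret the data as usual. Multiply each concentration by its collected volume, sum the masses, and allow for ordinary travel time through the bed. Report slow release from the soil at this water table depth.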